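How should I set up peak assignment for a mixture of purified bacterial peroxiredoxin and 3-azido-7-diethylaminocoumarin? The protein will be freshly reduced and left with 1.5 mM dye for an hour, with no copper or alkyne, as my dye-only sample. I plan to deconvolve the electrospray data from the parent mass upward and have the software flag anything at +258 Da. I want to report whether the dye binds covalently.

You could report "no modification" for a protein that has been modified. Millimolar azidocoumarin reacts with a reduced bacterial peroxiredoxin within the hour under such conditions, yet leaves no +258 Da adduct. Expect a species assigned as protein plus reagent minus N₂, calculated at +230.27 Da, and another assigned as sulfur loss, at −32.06 Da. Your window excludes the latter entirely. Nor would those peaks show that the fluorophore itself binds. Extend the window below the parent, search for both species against a vehicle sample, and switch your dye-only sample to the azide-free aminocoumarin.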